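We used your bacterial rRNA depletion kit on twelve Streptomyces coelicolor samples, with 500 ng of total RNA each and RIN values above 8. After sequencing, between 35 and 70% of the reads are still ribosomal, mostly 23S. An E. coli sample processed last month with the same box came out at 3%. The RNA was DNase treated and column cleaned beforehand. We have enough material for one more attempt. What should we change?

The likeliest cause is poor probe matching to the GC-rich Streptomyces rRNA, so I'd switch to probes designed for S. coelicolor or add custom oligos to the standard pool.

First, plot your existing reads along the rRNA operons. The same discrete 23S peaks in every sample show where extra probes are needed. Even coverage points instead to poor hybridization, so check the denaturation temperature, cool slowly and reduce input to 100 to 250 ng, within the kit's range. If the probes are DNA, residual DNase could destroy them, though your cleanup makes that less likely.

Test the change on RNA from a fresh culture, alongside an E. coli control, before committing your samples. Alternatively, sequence the existing libraries about three times deeper, which should suffice if mRNA duplication is low.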